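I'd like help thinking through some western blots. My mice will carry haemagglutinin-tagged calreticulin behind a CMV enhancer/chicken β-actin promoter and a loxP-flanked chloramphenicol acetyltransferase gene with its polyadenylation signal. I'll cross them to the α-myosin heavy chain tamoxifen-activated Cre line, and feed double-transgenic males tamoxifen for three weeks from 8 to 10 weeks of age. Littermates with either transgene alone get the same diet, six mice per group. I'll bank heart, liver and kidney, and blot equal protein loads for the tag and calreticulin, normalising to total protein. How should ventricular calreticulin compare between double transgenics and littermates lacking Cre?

Ventricular calreticulin should be clearly higher in the double transgenics, with a strong haemagglutinin band at about 55 to 60 kDa. Littermates lacking Cre should show only endogenous calreticulin and little or no tag. The fold increase depends on your line and its recombination efficiency.

The chloramphenicol acetyltransferase gene and its polyadenylation signal stop transcripts before they reach calreticulin. Tamoxifen lets Cre enter cardiomyocyte nuclei and excise that block permanently, so the strong promoter then drives tagged calreticulin on top of the normally low adult cardiac level.

Could expression elsewhere be responsible for a cardiac change? That would take substantial leak, and the α-myosin heavy chain promoter confines Cre largely to cardiomyocytes. Any read-through would also occur in the littermates carrying the transgene without Cre, so it cannot explain the difference. Moreover, tagged protein in the ventricle directly reports transgene expression there. Your liver and kidney blots should be essentially tag-negative, with similar calreticulin across genotypes, and the Cre-only hearts should show no tag either.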